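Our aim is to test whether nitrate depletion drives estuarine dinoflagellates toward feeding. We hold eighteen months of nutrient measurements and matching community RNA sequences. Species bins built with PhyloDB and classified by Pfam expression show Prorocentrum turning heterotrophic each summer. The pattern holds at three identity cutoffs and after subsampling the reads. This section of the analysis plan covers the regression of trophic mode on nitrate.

Every robustness check so far used PhyloDB. Genes missing from that reference can look unexpressed at any depth or cutoff, so the summer switch could depend on the database alone. Before fitting the regression, we will rebin the same proteins against EukProt with identical settings, rerun the classifier, and align the monthly calls. Within each bin, we will also sum transcripts per million by KEGG pathway and compare photosynthesis with digestion. We will relate the predicted switch to nitrate only if both databases show it and the pathways fit. Otherwise, we will report it as unresolved.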